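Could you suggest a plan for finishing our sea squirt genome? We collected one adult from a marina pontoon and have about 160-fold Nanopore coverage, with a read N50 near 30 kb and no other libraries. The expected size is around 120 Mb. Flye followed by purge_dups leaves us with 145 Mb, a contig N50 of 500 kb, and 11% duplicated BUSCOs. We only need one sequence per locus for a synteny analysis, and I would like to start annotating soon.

Annotating now would probably count alleles as extra genes and leave syntenic blocks interrupted. Divergent haplotypes cause both problems by branching the assembly graph. Another purge cannot repair the breaks, so I would remove the reads behind the redundant allelic contigs, or haplotigs, and assemble again.

1. Note size, N50, and BUSCO completeness and duplication for your raw and purged drafts. Take your longest reads, to about 120-fold coverage, as the working set. Half of that should still assemble.
2. Have purge_dups mark haplotigs in the unpurged assembly.
3. Map the working reads with LAST, then last-split. Leave the haplotigs in the reference so that each read can choose between alleles.
4. Take haplotig reads out of the working set, leaving unmapped reads in. I would also drop split reads whose aligned bases lie mainly on haplotigs, although that rule is untested.
5. Run Flye from the beginning on what is left. This is where the breaks can heal. A 10 kb minimum overlap is reasonable for your read lengths.
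6. Repeat steps 2 to 5 until nothing more is marked, archiving each assembly. Look at the depth histogram and reset the cutoffs every time, since regions you have already filtered will legitimately show half coverage.
7. Compare every round, and favor the best balance of long contigs and few duplicated BUSCOs. Gains usually come early, and the final round may be worse. Rule out appreciable completeness losses, using your draft and related species scored identically as yardsticks, because tunicates can score low even when well assembled.
8. Polish the winner and map your unfiltered reads back. Expect mostly full depth, except where sequence is hemizygous or the other allele cannot align.

Your reference will switch between the two haplotypes. The approach has only narrow support and has not been benchmarked against purging plus scaffolding, so confirm that it improves on your present assembly.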